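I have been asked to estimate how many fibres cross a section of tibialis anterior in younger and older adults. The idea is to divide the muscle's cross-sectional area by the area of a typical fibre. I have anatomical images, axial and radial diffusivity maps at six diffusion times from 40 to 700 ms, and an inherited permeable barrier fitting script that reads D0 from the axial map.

My count goes as one over diameter squared, so underestimating diameter by a fifth would inflate it by more than half. That makes D0 my first concern. Axial diffusivity probably overstates it, and the fit would compensate with smaller, more permeable fibres. I wouldn't notice by eye, because arbitrary parameters also give respectable diameters.

I'll start with each person's whole-muscle radial curve and let D0, τ and ζ all float. Dividing D0 by mean axial diffusivity past 50 ms should give around 0.9, although that figure has no histology behind it and I must check it in older muscle. The script will then receive our cohort ratio times each person's axial mean, plus a τ window surrounding the regional results. Diameter comes from 2√(D0·τ)/ζ.

Undershooting D0 can distort diameter even more than overshooting, so I'll carry refits at ±10% through to the counts and compare them with counts from the free regional fits. I'll trust the diameter rankings more than any absolute total. The permeability column stays out, since my own settings largely determine it.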